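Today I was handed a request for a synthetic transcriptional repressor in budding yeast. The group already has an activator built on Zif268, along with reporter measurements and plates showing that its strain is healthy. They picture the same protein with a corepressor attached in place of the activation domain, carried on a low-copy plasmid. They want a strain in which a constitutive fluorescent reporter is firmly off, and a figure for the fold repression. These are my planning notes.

What does the healthy strain actually tell me? It tells me that cells tolerate Zif268 when it activates. With Tup1 or the Sin3 C-terminus attached, I could wait over a week and still have nothing to pick, even using a moderate promoter and a centromeric vector.

I can see a likely reason. Random occurrences of a site number about 2G/4^L for genome size G and site length L, which comes to roughly 90 for nine bases in yeast. GC richness lowers that, and tolerated mismatches raise it. Shutting down a single essential gene could be enough. TetR's operator is 19 bases long, and yeast grows normally with the same corepressors on it, so the binding domain is what I must change.

First, I will encode TetR followed by a linker with an SV40 nuclear localisation signal and then Tup1. Cyc8 or Mig1 residues 123–504 would also serve, but Sin3 would be much weaker.

Second, I will use the HAC1 promoter, which makes enough repressor for a strong target.

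Third, I will add four tet operators to the reporter's TEF1 promoter. Fold repression will be that reporter's background-subtracted signal without the fusion divided by its signal with the fusion, since the insertions themselves may alter output. I expect something around a hundredfold or better.

Fourth, if the group insists on a zinc finger, I will make both versions and see colonies before arranging measurements. Turning expression down or making it inducible is only a guess.

Fifth, I will work in the strain they intend to use, because tolerance may not transfer between backgrounds.

Finally, I will inspect individual cells, expecting a dark majority and a small bright minority that may reflect plasmid loss. Adding 50 µM tetracycline should relight them all.

The evidence is narrow and the mechanism unconfirmed, so I will not claim that longer finger arrays or other hosts would fail.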